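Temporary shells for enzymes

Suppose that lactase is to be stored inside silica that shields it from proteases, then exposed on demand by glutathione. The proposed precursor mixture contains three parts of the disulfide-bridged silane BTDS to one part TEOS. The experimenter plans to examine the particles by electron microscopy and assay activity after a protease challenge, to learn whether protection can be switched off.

It is customary to judge degradability from the precursor ratio, but a mostly cleavable feed is no guarantee. On DNA origami crystals, five parts BTDS to one of TEOS yields silica that glutathione does not dissolve; omitting TEOS permits disruption. Enzyme shells may differ, and laboratories disagree about blends. Whatever the mechanism, the same comparison settles the choice. Grow blended and BTDS-only shells at equal dose and time, incubate with and without glutathione, wash, and challenge with protease. Begin with BTDS alone, and select a shell that protects lactase until reduced.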